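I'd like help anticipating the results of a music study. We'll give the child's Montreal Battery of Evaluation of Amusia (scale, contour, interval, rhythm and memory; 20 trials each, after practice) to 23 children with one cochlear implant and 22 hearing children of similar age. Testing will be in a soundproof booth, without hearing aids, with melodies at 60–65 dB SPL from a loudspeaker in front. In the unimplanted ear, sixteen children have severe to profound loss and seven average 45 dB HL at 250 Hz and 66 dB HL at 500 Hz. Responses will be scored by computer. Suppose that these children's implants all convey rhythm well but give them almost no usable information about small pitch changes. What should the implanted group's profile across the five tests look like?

Let's sort the tests by the cue each needs. Scale, contour and interval ask children to detect a changed pitch while timing stays the same. Rhythm changes note durations. Memory asks whether a melody was heard earlier, and since melodies differ in rhythm as well as pitch, timing offers a partial route to the answer.

Before we draw the profile, we should ask whether the unimplanted ear could supply the missing pitch from the loudspeaker. For the sixteen children with severe to profound loss, the melodies should be essentially inaudible in that ear. For the other seven, we convert hearing level to sound-field pressure and get rough thresholds of 56 dB SPL at 250 Hz and 70 dB SPL at 500 Hz. Our melodies are 60–65 dB SPL overall, so the lowest notes might be barely audible, with most higher notes and harmonics below threshold. A child with better than average hearing could gain something. But even if all seven gained two items out of 20, the group mean would rise by only about 0.6 of an item, which would not change its shape. We can plot those seven separately to see any such benefit.

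So we expect an uneven profile. Scale, contour and interval should sit at or slightly above chance, which is 10 out of 20, and well below the hearing group, with no dependable ordering among the three. Rhythm should be clearly above chance and approach the hearing children's scores. Memory should also be above chance, supported by rhythmic patterns, but probably below the hearing group and at or somewhat below rhythm. Its position is the least certain, and a good memory score would not by itself show that the children heard pitch.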